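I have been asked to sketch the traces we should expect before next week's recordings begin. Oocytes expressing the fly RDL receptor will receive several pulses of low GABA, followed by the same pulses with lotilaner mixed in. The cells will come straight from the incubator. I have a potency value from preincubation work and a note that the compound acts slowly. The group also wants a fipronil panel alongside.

A quick sketch would get the direction of the first response wrong. I would draw an unchanged peak and then a steady decline, but slow binding says nothing about whether an allosteric drug initially raises or lowers current. Lotilaner raises it.

Assuming 100 nM drug and 1 μM GABA, I should draw a first peak near 130% of control, sagging to slightly above control at 30 seconds. Later peaks belong near 70% and should stay there, which is less block than my potency value suggests. Fipronil gets a reduced peak from the start.

To check the sketch, we need GABA around EC10 or below and unexposed cells. I will request five 30-second control pulses at one-minute intervals, then two to five co-applications. For each pulse separately, I will express peak and final current as percentages of their counterparts in the last control. An average could erase the overshoot. Pure inactive enantiomer should stay within about 10% of control.

This expectation rests on limited evidence, so at other concentrations I will mark it as something to test.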